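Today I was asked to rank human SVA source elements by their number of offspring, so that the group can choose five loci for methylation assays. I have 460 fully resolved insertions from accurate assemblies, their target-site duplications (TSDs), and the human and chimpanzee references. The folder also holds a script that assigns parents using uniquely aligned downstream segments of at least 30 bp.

My ranking depends on which 3′ transductions I recognize. A prolific source may have left copies in the reference, so demanding one hit could penalize the very loci we want. The length rule would also hide offspring carrying only their parent's TSD, sometimes just 9 bp.

I will re-extract all non-SVA sequence ahead of each insertion's downstream TSD, ignoring poly(A) and isolated substitutions and leaving repeats unmasked.

Longer segments need every strong hit inspected. Hits with a trailing poly(A), or enclosed with an SVA by one TSD pair, are probably siblings. The origin should lack both features and will usually exist in chimpanzee. I will search upstream for a source, including among our own insertions, and confirm that its TSD occurs in the segment.

For short segments, I will shortlist parents by subfamily and shared variants, then require a match beginning at the TSD just beyond the parent's tail. Unrelated SVA flanks will show me how readily such matches happen by accident.

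Then I can rank sources with and without short assignments and see whether the top five change.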